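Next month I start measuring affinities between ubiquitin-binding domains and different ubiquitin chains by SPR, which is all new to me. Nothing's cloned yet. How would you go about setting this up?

I'd immobilise the chains at low density and flow monomeric, tag-free domains over them. The main trap is avidity: GST dimers, or domains packed on a chip, can grip several ubiquitins in one chain and create false affinities and linkage preferences.

- Clone each domain with a cleavable His or His-SUMO tag, trying two sets of boundaries and adding a tryptophan if needed for quantification. Keep natural tandem domains together, since their spacing often sets specificity. Make a binding-site mutant too, and finish each prep with size exclusion.
- Start with monoubiquitin and K48, K63 and M1 diubiquitin, adding other linkages and tetraubiquitin later. Buying is quickest. Choose a single biotin at the proximal C terminus if possible, because amine coupling can obscure binding surfaces.
- Capture about 100 to 300 RU on a streptavidin chip, leaving one channel as a biotin-blocked reference. Calculate the expected maximum response from the mass ratio and aim for 30 to 100 RU.
- Run at 25 °C and 30 µL/min in 20 mM HEPES pH 7.4, 150 mM NaCl and 0.05% Tween 20. Leave out EDTA for zinc fingers, and add 0.5 mM TCEP for free cysteines.
- Scout with 1, 10 and 100 µM, then run about ten twofold dilutions, ideally spanning a tenth to ten times the Kd. Injections of 60 seconds usually suffice, often without regeneration. Include buffer blanks and a repeated concentration.

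Expect square traces and Kds of tens to hundreds of micromolar for single domains, so fit the plateau responses and plan on several milligrams of each protein. Dialyse into the actual running buffer, because small mismatches swamp the signal at these concentrations. Repeat key results at a second surface density and with a fresh prep.

If a domain won't concentrate, immobilise it sparsely and flow the chains, though this uses much more chain. Fluorescence polarisation is a good solution check, while NMR is better for affinities approaching millimolar.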